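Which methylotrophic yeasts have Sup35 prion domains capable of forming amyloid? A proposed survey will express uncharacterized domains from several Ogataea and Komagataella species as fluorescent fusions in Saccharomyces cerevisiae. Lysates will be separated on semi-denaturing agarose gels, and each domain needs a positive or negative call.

Seeing a polymer requires both survival and gel entry. In this host, Ogataea methanolica Sup35N-YFP polymers enter only after boiling, which they partly survive, while S. cerevisiae Sup35 polymers dissolve when boiled. Hence neither treatment alone catches both, and demanding collapse rejects an amyloid. The surveyed domains could go either way.

Give matched aliquots in SDS buffer 7 minutes at room temperature or 7 minutes of boiling. As a reasonable criterion for this survey, accept a smear in either lane, backed by cellular assemblies that are both thioflavin T-positive and hexanediol-resistant.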